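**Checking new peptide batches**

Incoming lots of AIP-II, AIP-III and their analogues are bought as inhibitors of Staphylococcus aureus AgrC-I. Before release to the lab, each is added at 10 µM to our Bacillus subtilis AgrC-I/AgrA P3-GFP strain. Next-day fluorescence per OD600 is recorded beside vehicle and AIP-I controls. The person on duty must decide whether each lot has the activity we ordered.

1. Do not reject a lot merely for raising fluorescence. In this host, genuine AIP-III gives roughly 70% of the AIP-I response, whereas AIP-II should fall below vehicle.
2. Scale readings as (lot − vehicle)/(AIP-I − vehicle), because basal AgrA activity may leave AIP-I only twice as bright as vehicle.
3. Retest each lot together with AIP-I, since a peptide that activates alone may still inhibit in competition.
4. Base release on inhibition in an S. aureus reporter, because neither the direction nor the magnitude reliably carries between hosts.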